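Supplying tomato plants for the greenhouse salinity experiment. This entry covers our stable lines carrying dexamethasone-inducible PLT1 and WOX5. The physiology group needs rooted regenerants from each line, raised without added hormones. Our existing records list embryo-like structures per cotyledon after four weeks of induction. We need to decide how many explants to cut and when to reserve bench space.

Most people would plate explants on 10 µM dexamethasone and scale up from the structure counts. Those plentiful structures stall at the globular stage, leaving the bench empty. Plan around local induction instead.

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride, which sets them into beads.
2. Equilibrate for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, to replace the setting solution.
3. Load in that medium containing 10 µM dexamethasone. Two hours is a reasonable guess.
4. Rest a bead on top of each young cotyledon, on medium without hormones or dexamethasone. This matters most, because inducing a patch yields fewer embryos, but ones that can develop.
5. Inspect from week four, and move cotyledonary embryos to inducer-free medium to grow on. Shoots take roughly eleven weeks from induction, so book benches for later.
6. Pilot this beside solvent-only beads and dexamethasone plates, because yields are not established. Divide the plants required by the pilot's rooted plants per explant to estimate how many explants to cut.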